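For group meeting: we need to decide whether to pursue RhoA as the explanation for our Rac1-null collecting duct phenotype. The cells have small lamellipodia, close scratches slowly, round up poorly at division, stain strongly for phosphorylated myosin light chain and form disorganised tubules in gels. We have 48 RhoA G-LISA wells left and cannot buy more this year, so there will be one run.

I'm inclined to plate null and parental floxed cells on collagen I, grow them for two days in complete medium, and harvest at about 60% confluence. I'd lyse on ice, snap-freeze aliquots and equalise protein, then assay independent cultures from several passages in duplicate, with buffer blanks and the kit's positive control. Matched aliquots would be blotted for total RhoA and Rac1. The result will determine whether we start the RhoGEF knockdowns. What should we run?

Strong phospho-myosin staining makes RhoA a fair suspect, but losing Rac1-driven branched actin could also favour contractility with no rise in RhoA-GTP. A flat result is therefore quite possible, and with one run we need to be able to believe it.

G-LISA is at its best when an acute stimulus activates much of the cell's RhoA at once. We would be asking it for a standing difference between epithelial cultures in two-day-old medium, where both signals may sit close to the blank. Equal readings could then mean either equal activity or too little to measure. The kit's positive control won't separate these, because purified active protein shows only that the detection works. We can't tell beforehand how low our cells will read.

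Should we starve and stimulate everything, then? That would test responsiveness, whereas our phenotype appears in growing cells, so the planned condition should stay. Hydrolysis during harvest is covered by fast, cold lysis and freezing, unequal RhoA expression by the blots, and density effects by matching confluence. To believe a flat result, we also need to ask whether every cell would carry the difference at once. The nulls round poorly, and RhoA helps reshape the cortex as mitosis begins, so the fault might be confined to cells nearing division. They are a small share of a growing dish, and even a doubling there could be lost in replicate scatter. This is only a possibility, but enriching those cells would test it.

Let's give each planned culture a sister dish arrested in G2 with RO-3306 and lysed at the end of the block, having first checked by DNA content that both lines arrest comparably. Two genotypes, two conditions and four passages in duplicate use 32 wells. Eight more go to cultures given a direct Rho activator, to show that our lysates can register a rise, and eight to blanks and the kit control. We start the knockdowns if the nulls are consistently higher in either condition. Matching asynchronous readings alone would not justify dropping RhoA.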